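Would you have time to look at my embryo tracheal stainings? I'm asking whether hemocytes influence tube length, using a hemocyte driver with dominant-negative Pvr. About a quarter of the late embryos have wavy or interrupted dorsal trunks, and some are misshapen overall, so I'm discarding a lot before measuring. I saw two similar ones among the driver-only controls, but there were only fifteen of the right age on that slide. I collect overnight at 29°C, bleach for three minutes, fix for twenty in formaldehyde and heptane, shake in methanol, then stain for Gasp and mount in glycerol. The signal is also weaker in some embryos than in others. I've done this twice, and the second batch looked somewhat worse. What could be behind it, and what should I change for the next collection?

My best bet from your description is a collection or handling problem, since some embryos are misshapen overall and staining is uneven. Two of fifteen controls is indistinguishable from a quarter, so you cannot yet attribute anything to Pvr.

I would suspect fixation first. Old formaldehyde, poor mixing or residual chorion leaves embryos underfixed, so they distort in methanol and stain patchily, and aging reagents could explain the worse second batch. Use fresh bleach, watch for the dorsal appendages to disappear, and rinse well. Fix a modest number in fresh 4% formaldehyde with equal heptane for 25 to 30 minutes with vigorous shaking. Step them through 30, 50 and 70% glycerol and mount with spacers, because squashing also changes tube length.

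Next comes age. An overnight collection at 29°C includes stage 17 embryos, whose cuticle excludes antibodies and can make trunks look faint or interrupted. That temperature also causes some abnormal development by itself. Collect for two hours at 25°C and age for about thirteen more, or roughly eleven at 29°C if you need stronger expression, then select stage 16 by gut shape.

A real effect remains possible, since overlong trunks become wavy, and hemocytes deposit basement membrane and are needed for normal nerve cord condensation. Discarding wavy trunks could therefore mean discarding your result. Exclude embryos only for stage or handling damage, and count the exclusions by genotype.

However, blocking Pvr can strand hemocytes in the head. Trapped cells keep depositing collagen IV there, which can deform the embryo and overstate the need for hemocytes. Whether this affects your trunks is uncertain, so stain for hemocytes and score embryos with herniated guts or kinked cords separately. To test the requirement, remove hemocytes with the srpAS allele and confirm they are gone, including from the head. Normal trunks in those embryos would suggest that any Pvr phenotype comes from misplaced cells.

On your existing slides, check whether the lumen continues through the gaps under DIC, which would indicate failed staining. Next time, process experimental, driver-only and UAS-only embryos in parallel at both temperatures, scoring about fifty each blind. Look at some alive under halocarbon oil first. Defects appearing only after fixation implicate handling, defects in all genotypes at 29°C implicate temperature, and waviness enriched in well-preserved experimental embryos suggests a phenotype.

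If Gasp remains patchy, try a fluorescent chitin-binding probe, and measure trunk length in three dimensions relative to embryo length.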